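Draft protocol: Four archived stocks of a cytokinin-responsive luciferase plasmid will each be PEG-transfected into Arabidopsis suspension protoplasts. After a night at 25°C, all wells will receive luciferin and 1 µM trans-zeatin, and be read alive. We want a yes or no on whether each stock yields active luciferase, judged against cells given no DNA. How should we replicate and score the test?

Comments: An inducible construct left for hours is seldom truly silent, and its product may be abundant before stimulation. In these cells, that is probably why an overnight rest hides most cytokinin induction, and why induction assays call for luciferin at six hours and hormone at seven.

The build-up may well happen here, but it misleads only when induced light must be distinguished from uninduced light. Your comparison is with cells that have no luciferase gene. Enzyme made at any time counts towards a correct yes, so the schedule can stand.

1. Transfect each stock in triplicate, alongside no-DNA controls and a known working stock.
2. Rest the cells overnight, then add 200 µM D-luciferin and the hormone.
3. Pass each stock whose replicates all lie clearly above the no-DNA readings.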